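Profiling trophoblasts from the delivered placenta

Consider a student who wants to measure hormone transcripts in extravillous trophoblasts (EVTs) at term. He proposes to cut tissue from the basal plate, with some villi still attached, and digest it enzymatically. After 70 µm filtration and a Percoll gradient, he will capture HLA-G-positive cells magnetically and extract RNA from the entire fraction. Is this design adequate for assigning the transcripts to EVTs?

Examine a nuclear-stained sample of the captured fraction before extracting any RNA. In digests of first-trimester villi, the same selection can recover multinucleated syncytiotrophoblast fragments, whose plentiful CGB transcripts are then easily credited to EVTs. For term tissue this is a risk rather than an established finding, but the attached villi supply syncytium, and a bulk assay cannot sort RNA by origin.

Use Hoechst and assess some 600 objects, searching for several nuclei within one continuous cytoplasm. First-trimester fragments are about 25–80 µm across, although term fragments may differ. Seeing none limits their frequency to about 0.5%, which still leaves room for a contribution to very abundant transcripts.

When multinucleated bodies are present, pipette them and the smaller mononucleated cells into separate pools under a microscope. Check identity, expecting high CGB in syncytium and high HLA-G and MMP2 in EVTs. Then compare CGB by qPCR between the mononucleated pool and the unseparated fraction.

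The student should keep his design, with occasional checks, if fragments are absent. If they shift the result, he should try picking at small scale and verify the separation in his own material.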